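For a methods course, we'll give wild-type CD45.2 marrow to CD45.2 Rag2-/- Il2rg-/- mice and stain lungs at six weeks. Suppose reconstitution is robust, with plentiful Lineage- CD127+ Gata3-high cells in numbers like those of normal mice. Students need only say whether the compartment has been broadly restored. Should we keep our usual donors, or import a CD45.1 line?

You would be attributing unlabelled cells to a transplant, which goes wrong when the recipient's own leftovers are numerous enough to explain the reading. These hosts can carry a few Gata3-high lung cells that lack ST2 and CD25, and after a feeble graft those could be the entire population. Labs disagree about this background, so anyone interpreting sparse cells should require both markers and check untransplanted mice from their own colony.

Your case, however, is a compartment filled to normal size. A small residue can't account for that, and subtracting it wouldn't change a verdict as coarse as "broadly restored". A congenic line would cost time and animals to give students the same answer. Keep your usual donors and stain as planned.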